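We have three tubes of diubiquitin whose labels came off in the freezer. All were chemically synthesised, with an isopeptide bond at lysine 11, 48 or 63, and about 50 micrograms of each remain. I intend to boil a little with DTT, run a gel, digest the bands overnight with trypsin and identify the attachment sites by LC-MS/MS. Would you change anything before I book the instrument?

Go ahead as planned. Gentler handling and survival controls become relevant when ubiquitin is attached through cysteine, serine or threonine, because thiols cleave thioesters, while heat and lengthy alkaline digestion can deplete esters. Your chains were made with lysine isopeptide bonds, which are stable amides under all the conditions you describe. Run the usual digest, search for a 114.0429 Da addition on lysine with missed cleavages allowed, and relabel each tube according to whether its fragment spectra place the remnant at position 11, 48 or 63.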